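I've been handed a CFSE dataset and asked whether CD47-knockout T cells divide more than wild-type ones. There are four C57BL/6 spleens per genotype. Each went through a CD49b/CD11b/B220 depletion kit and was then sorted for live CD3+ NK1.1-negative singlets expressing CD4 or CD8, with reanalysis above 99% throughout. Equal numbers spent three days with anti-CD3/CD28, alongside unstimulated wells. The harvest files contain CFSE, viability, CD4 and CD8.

My first question is whether the two sets of wells started with the same kind of cell. With this knockout, that becomes doubtful when the kit's product goes straight into culture. Immature NK cells without CD49b, CD11b or B220 slip through, knockout spleens have more of them, and they divide next to stimulated T cells, particularly in knockout wells. That design would need CD3, CD4, CD8 and NK1.1 at isolation and readout.

These cells, though, were sorted afterward. The gate required CD3 plus a coreceptor and excluded NK1.1, so it rejected both the immature NK cells and any precursors lacking T-cell markers. Reanalysis confirms this for both genotypes. Equal counts really did mean equal T-cell inputs, and I have no reason to request another depletion or a repeat with a larger panel. The ordinary analysis will do.

1. I'll check compensation and acquisition stability, then gate live singlets, keeping the scatter gate wide enough to include blasts.
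2. I'll separate CD4+ from CD8+ cells, as I always do, because the subsets divide at different rates.
3. I'll locate the undivided peak using each mouse's unstimulated well, and apply the same rule for placing the boundary to every animal.
4. I'll calculate the divided fraction as the events dimmer than that boundary over all events in the subset. This describes the cells present at harvest. If the peaks resolve, I can also estimate how many starting cells responded by dividing each generation's count by two raised to its generation number.
5. I'll look at viability by genotype, since unequal survival would affect my interpretation.
6. I'll average replicate wells within each mouse, plot the four values per group, and report the difference with a confidence interval.

If the groups differ, I'll describe that as a difference in T-cell proliferation under these conditions, with the uncertainty that comes from having few animals.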